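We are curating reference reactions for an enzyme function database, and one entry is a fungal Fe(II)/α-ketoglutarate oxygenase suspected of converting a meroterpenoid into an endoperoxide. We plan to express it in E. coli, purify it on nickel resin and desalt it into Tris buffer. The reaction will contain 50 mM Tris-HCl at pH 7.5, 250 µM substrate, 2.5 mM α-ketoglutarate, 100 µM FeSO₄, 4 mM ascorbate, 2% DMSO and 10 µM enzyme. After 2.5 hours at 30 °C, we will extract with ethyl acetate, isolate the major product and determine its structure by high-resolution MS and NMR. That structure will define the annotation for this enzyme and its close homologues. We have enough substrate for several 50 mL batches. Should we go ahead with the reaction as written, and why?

My first instinct is that this is an ordinary oxygenase recipe. The tenfold excess of α-ketoglutarate (2.5 mM against 0.25 mM) is ample, and the pH and DMSO are mild. Nickel carryover could reduce activity, but would be unlikely to change the product. Oxygen could run short in 50 mL, although shaking in a wide flask should supply it.

But this recipe suits hydroxylations, whose products tolerate iron and reductant. Would an endoperoxide? With 100 µM iron and 10 µM enzyme, at least 100 − 10 = 90 µM lies outside the active sites. Ferrous iron can cleave an oxygen–oxygen bond, generating alkoxyl radicals that rearrange, fragment or are reduced. The 4 mM ascorbate can keep regenerating that iron, and 2.5 hours gives it considerable opportunity.

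So I could isolate a major product that the enzyme never made. Would MS and NMR warn me? Not necessarily, since they would correctly describe whatever survived, and a rearrangement product could even share the peroxide's formula. A no-enzyme control would also miss the problem, because it would contain no peroxide to degrade. Some endoperoxides are robust, but I cannot assume this one is when the annotation will spread to homologues.

Could I just omit ascorbate? That might stall the enzyme, which may need a reductant to complete turnover, so removing surplus iron seems the better first move.

I would not run the batches as written. I would use roughly one iron per enzyme, reduce ascorbate to about 0.5 mM, aerate well and extract promptly. Before scaling up, I would run a small LC-MS time course from one minute onwards, with and without ascorbate, to choose when to stop. I would also expose the isolated early product to the original mixture without enzyme, to see whether it converts.

I expect these conditions to preserve any endoperoxide better. Degradation remains an inferred risk, but I am confident it needs excluding before the structure defines an entry.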